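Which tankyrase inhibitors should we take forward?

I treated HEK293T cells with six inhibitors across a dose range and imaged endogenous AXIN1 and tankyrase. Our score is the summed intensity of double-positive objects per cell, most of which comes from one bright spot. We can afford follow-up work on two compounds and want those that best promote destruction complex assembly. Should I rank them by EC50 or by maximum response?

Best answer: Identify that spot before fitting either. HEK293T cells express adenoviral E1B-55k, which can collect endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, usually single and 1–4 µm wide. Tankyrase inhibition brightens it, so your score may rank accumulation in a body whose ability to degrade β-catenin is unknown. Labs report mixed pictures, and location proves nothing, so test your own stock.

Repeat the doses with an E1B-55k co-stain. Threshold that channel against cells lacking the protein, segment it in 3D and fill the holes, because E1B-55k surrounds the core. For at least 100 cells per condition, plot separate dose responses for objects overlapping the mask, remaining foci and diffuse signal. Add γ-tubulin, since bodies can also overlap centrosomes after treatment and their relationship to E1B-55k is unsettled.

Then retest with two independent E1B-55k siRNAs and a control, confirming depletion by immunoblot at about 72 hours. Advance compounds whose effects survive knockdown and recur in an unrelated, WNT-competent line without E1B-55k. Masking alone cannot release trapped protein.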